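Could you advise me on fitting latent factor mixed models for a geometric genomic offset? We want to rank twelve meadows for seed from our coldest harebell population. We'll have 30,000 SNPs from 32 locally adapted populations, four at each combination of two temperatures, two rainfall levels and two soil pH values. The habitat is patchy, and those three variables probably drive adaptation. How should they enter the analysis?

You are estimating several effects from few populations, so I first asked whether the predictors rise and fall together. When they do, a joint model struggles to apportion their effects, and the noise probably inflates some offsets more than others. Fitting each variable separately and stacking the coefficients can then rank sites better.

That difficulty needs correlation, and your balanced design has none. Each temperature occurs equally often with each rainfall and pH, so no variable can stand in for another.

Use the ordinary joint fit. Standardize the three variables, scale the meadows identically, and choose the number of latent factors from a genetic PCA. With coefficient matrix B, L SNPs and source-to-meadow differences d, compute dᵀBᵀBd/L, and favour the meadows with the lowest values.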